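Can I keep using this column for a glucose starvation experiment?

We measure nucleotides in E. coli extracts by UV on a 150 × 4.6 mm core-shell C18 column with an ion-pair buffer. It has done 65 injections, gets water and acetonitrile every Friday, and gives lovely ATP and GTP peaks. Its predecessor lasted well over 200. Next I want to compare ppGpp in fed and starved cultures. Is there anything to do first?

Give it a chelating wash. Good ATP and GTP peaks cannot vouch for ppGpp, which may become a spike overlapping a low hump after just 30–50 injections. Count only the spike and you underestimate it. The suspected cause is divalent metal buildup, which your Friday routine would barely touch.

Provided the column is rated for pH 8, pump through 20 mL of 5% acetonitrile and then 20–30 mL of 50 mM EDTA, pH 8.0. Follow immediately with 30 mL of 5% acetonitrile, since strong organic solvent precipitates EDTA. Finish with your normal organic wash and equilibrate in ion-pair buffer until retention is steady. Start by repeating this every 20–25 injections.

The metal explanation is inferred from EDTA's effect, so inject a ppGpp standard before and after to see what it does for you.

Also spike an extract with the amount you expect in fed cells. Basal ppGpp can remain invisible however well you wash. In that case, measure it separately by strong anion exchange, using about five OD600 units of cells.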